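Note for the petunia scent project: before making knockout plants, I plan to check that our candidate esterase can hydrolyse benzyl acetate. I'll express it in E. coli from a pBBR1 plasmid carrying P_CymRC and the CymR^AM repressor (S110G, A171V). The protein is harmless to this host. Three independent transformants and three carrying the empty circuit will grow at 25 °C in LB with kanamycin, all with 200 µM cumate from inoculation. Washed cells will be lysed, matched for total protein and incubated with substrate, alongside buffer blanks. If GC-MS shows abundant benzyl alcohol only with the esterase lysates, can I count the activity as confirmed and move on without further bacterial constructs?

Your GC-MS will register benzyl alcohol however it arose, so the question is whether anything besides the candidate could produce it only in the esterase lysates. Benzyl acetate can hydrolyse slowly on its own, and the stock may contain a little alcohol, but both would show in your buffer blanks, as would breakdown during extraction or injection. E. coli has its own esterases, but these are also present in the empty-circuit lysates, which are matched for protein and have seen the same antibiotic, repressor and inducer.

Cumate is aromatic, so it deserves a moment's thought. However, it is 4-isopropylbenzoate, and even reducing it would give an alcohol with a different mass and retention time. You also wash the cells and give both groups the same dose. Leaky repression would not matter, since you are inducing from inoculation and comparing against cells without the gene. Poor induction or misfolding could hide a real activity, but neither would explain abundant product.

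Expressing a foreign protein could in principle raise a host hydrolase through stress, which a catalytically dead mutant would test. But your protein is harmless to the host and is being made at 25 °C from a modest-copy plasmid. It is far-fetched that this would take a host activity from undetectable to abundant, and three independent transformants make a chance host mutation equally unconvincing. The assay will not tell you whether the enzyme meets benzyl acetate in petals or affects scent, but that is what your knockouts are for.

So yes, if you see that pattern, there is very little risk in counting the activity as confirmed. Run it as planned and move on to the plants without further bacterial constructs.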